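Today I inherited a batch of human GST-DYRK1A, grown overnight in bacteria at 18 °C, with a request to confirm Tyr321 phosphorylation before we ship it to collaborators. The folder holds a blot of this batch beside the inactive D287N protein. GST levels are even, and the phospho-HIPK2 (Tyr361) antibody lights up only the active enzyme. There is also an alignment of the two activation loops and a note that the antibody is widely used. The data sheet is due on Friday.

The alignment tempts me to sign off, but D287N cannot phosphorylate any of its tyrosines, so its blank lane locates nothing. This antibody also binds bacterially produced Y321F, probably at other phosphotyrosines. Resemblance and popularity therefore give me no assurance. That cross-reaction is only known qualitatively, so I cannot guess its contribution here.

I need Y321F grown in parallel with fresh wild type and D287N. I will compare candidate antibodies and a general phosphotyrosine antibody across the three, taking D287N as background and dividing by GST wherever GST is clearly measurable.

If Y321F stays positive, that antibody cannot certify the site. Nor can I get occupancy by subtraction, because the mutant's activity may differ. If it turns negative, I must see autophosphorylation elsewhere on it to rule out a second dead enzyme. Failing a clean answer, I will submit the batch for tandem mass spectrometry.

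Friday's sheet will name the antibody and read, "Tyrosine autophosphorylation detected; residue not determined in this batch." Published Tyr321 mapping gets its own sentence.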